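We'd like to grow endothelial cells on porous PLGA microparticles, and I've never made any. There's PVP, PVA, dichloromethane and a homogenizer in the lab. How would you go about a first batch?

I'd use a single oil-in-water emulsion with PVP as the pore former, and make a few small batches before involving cells. PLGA 75:25 is a good starting grade because it lasts longer in culture than 50:50.

Dissolve 160 mg of PLGA and 40 mg of PVP in 1 mL of dichloromethane in a capped glass vial. Separately, make 0.5% PVA by heating it in water to about 85 °C, then cool it completely. In a fume hood, inject 0.7 mL of the polymer solution into 30 mL of PVA while mixing, and homogenize at the lowest speed for 30 to 60 seconds. Keep the oil at about 2 to 2.5% of the bath volume, including when scaling up. Much less probably hardens the droplets before pores can grow, while more lets PVP escape. Check a drop under the microscope. For cells to spread over individual carriers, aim for 100 to 200 µm, and if the droplets are too small, use a stirrer at 400 to 800 rpm instead.

Stir gently overnight, uncovered, to remove the solvent. Wash four or five times in water, sieve to size, and freeze-dry a sample for SEM, including a few cut particles. If they're smooth or the pores are too fine, compare 1.5, 2, 2.5 and 3% oil first, since the ratio could be off either way and the best value may shift with your polymers and mixing. Then try 30% PVP or more for larger pores.

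Expect pores of a few microns from this recipe, which suits a surface monolayer. If you want cells inside, you need openings above about 20 µm, and a double emulsion with 5% ammonium bicarbonate as the inner phase is better.

Disinfect briefly in cold 70% ethanol and rinse well in sterile PBS. Ethanol can close pores, so image a treated sample, and never autoclave PLGA. Cells attach poorly to the bare polymer, so coat with fibronectin at 10 to 20 µg/mL for an hour or two. Seed 20 to 50 cells per particle in a low-attachment plate, mixing gently every half hour for the first three hours, and check attachment with calcein the next day.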